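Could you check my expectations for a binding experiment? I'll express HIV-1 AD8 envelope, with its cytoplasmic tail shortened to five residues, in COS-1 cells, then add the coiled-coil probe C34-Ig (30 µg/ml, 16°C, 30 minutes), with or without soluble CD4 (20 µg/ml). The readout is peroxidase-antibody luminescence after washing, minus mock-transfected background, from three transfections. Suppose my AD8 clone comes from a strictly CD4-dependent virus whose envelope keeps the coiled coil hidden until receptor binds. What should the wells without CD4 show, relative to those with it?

I find it easiest to follow one envelope trimer through the experiment. It folds, passes through the Golgi and reaches the COS-1 surface, where it lingers because its tail has lost the endocytosis signals. It meets no human CD4 along the way, so gp120 keeps gp41 restrained and the groove that C34 needs is unavailable.

Could losing the tail loosen that restraint? Truncation can alter the ectodomain and expose some antibody epitopes, so I take the possibility seriously. But exposing the coiled coil is a much larger rearrangement than a little breathing in gp120. To erase the contrast, a substantial share of trimers would have to reach that state unaided and stay there. Tail-truncated envelopes from primary isolates generally still need CD4 to fuse, and AD8 is a particularly stable, closed trimer. I would expect a small rise in baseline at most.

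Next the trimer spends thirty minutes at 16°C. Without CD4, that brief, mild cooling gives it little reason to open. With soluble CD4 at roughly 0.4 µM, many trimers bind receptor and expose the groove. That state is transient, so could it decay before I see it? Cooling slows the decay, and the probe is already present to capture it. Once bound, the bivalent C34-Ig should largely stay through the washes and antibody incubation, so the luminescence records what happened during that half hour. In the wells without CD4, free probe has been washed away before any later opening could register.

I therefore expect the wells without CD4 to sit near zero after mock subtraction, or at a small fraction of the signal with CD4, which should be clearly higher, probably by severalfold or more. Your expectation holds with the shortened tail. I would report both subtracted signals, since a ratio with a near-zero denominator will be unstable.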